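A pull-down is meant to reveal which proteins bind each other. During hours in cold cell extract, however, a shortened protein can be destroyed, possibly by the proteasome, and so appear unable to bind.

Golgi-Cox staining outlines neurons with metal salts. Thawed, unfixed brain digests itself in a warm bath, probably before the stain arrives, and few neurons show. In both methods, the sample's enzymes keep working through a step intended for something else.

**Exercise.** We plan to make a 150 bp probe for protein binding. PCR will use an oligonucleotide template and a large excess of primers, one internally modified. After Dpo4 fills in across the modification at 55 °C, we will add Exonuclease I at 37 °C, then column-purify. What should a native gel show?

**Solution.** The digestion also gives an earlier enzyme extra time, and an enzyme left with its substrates makes unplanned products. Here the reaction mixture corresponds to the extract or tissue, and Dpo4 to their enzymes. Expect the probe, fading primers, and quite possibly new short bands that could compete for your protein.

Cooling helps the brain tissue, but here it lets leftover primers pair. Dpo4 extends them at 37 °C into double-stranded dimers, which Exonuclease I cannot digest. Unless primers are undetectable after PCR, column-purify straight after bypass to remove polymerase and dNTPs. Add ThermoPol buffer to 1X, then digest for 4 minutes at 37 °C with 0.5 µl of Thermolabile Exonuclease I per 100 µl.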